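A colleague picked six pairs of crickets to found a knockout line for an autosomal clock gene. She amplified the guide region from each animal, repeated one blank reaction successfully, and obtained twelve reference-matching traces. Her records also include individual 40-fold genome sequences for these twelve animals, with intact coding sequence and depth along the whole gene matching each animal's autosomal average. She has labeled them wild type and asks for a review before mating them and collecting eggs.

A Sanger trace describes only the chromosomes that the primers could amplify. This matters when a stock carries a deletion over a primer site, because carriers then read as normal and homozygotes resemble failed reactions. Where traces are the sole evidence, founders need a separate demonstration of two copies.

Here that demonstration is already in the records. Genome sequencing does not depend on her target primers, and a large heterozygous deletion would reduce depth to about half across the missing stretch. Every founder has full depth throughout the gene, together with intact coding sequence. These data come from the very animals she will breed, which is something a reference assembly for the strain could never offer. The single blank also needs no further explanation, since it amplified on repetition and that animal has normal coverage.

Her wild-type calls stand, and further dosage assays or test crosses would add nothing useful. She should proceed in the ordinary way.

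1. Set up the six pairs in labeled containers, keeping each animal linked to its sequence record.

2. Collect freshly laid eggs and divide each pair's eggs between injection and control groups, so that both groups share a genetic background.

3. Inject Cas9 and the guide, then rear both groups under the same temperature, diet and lighting.

4. Cross surviving injected adults to uninjected descendants of these founders. Sequence the target in their offspring to find transmitted frameshifts, because injected animals are usually mosaic.

5. Intercross heterozygotes carrying the same edit. Expect about a quarter of the offspring to be homozygous if the mutation does not affect survival, and confirm their genotypes as part of normal line validation.

6. Record activity in constant darkness from homozygotes and their wild-type siblings, scoring rhythms without knowledge of genotype.

The founder selection is approved as submitted, and the pairs can be mated now.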